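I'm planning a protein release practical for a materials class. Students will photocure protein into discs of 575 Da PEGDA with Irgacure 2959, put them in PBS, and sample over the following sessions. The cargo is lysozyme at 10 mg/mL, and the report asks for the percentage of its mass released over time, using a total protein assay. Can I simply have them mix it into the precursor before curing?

The case where mixing first goes badly is a dilute cytokine. TGF-β1 or IL-4 at tens of µg/mL, cured into 4 kDa PEGDA, barely shows up in the PBS afterwards, and a lysozyme rehearsal would conceal that.

Here, though, concentrated lysozyme is itself the subject. At 10 mg/mL it releases completely from 575 Da PEGDA. I don't need to know whether concentration, protein, gel or assay explains the contrast, since the class is using the combination that works. Curing can cost lysozyme activity in related gels, but the report concerns mass alone.

The ordinary procedure will do, so the handout will say:

1. Prepare the precursor with lysozyme at a final 10 mg/mL, plus a protein-free batch for assay blanks.
2. Pipette a known volume into each mould. A 100 µL disc contains 1 mg of protein.
3. Cure with 0.5% Irgacure 2959 for ten minutes at 365 nm, with the lamp shielded.
4. Place each disc in a measured volume of PBS, cap the tube, and keep all tubes at the same temperature.
5. At each sampling, collect all the liquid and replace it with fresh PBS.
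6. Read the samples against lysozyme standards, subtracting the matching blank disc's reading.
7. Multiply each concentration by the volume collected, add up the masses so far, divide by the mass loaded, and multiply by 100.

Three discs per group will let students see the scatter in their own casting and pipetting. I'll have them sample more often at the start, when the curve changes fastest, and save any initial rinse so that its protein counts towards the total.

Nothing here calls for a different loading route. I'll have them mix the lysozyme in and cure it.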